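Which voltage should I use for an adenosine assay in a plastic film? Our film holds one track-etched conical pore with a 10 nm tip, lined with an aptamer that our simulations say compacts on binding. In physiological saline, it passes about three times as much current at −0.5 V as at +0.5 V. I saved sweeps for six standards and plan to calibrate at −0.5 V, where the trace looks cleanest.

Sweeps like yours reflect two changes in the DNA lining. Compaction concentrates its charge, boosting the large current and suppressing the small one. It probably also slows ions in the lining, reducing both currents. These contributions tend to cancel at your cleaner voltage and reinforce each other at the opposite one.

So calibrate at +0.5 V, plotting (I − I_blank)/I_blank against concentration. Expect a decrease, whereas an aptamer that swells would give an increase. The evidence comes from pipettes, and cancellation may be less complete in film, so plot both polarities from your saved sweeps.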